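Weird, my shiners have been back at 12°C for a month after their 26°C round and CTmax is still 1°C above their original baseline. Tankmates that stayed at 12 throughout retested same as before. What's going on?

Most likely they still carry some of their warm acclimation. Fish tend to gain heat tolerance within days but lose it much more slowly, particularly in cold water, so a degree left after a month at 12°C is plausible. Your unchanged tankmates argue against probe drift, season or a simple effect of retesting.

There are two other possibilities. If the 26°C round included a CTmax test, those fish reached a higher temperature than the controls ever did, which could have left some extra hardening. They may also have grown or changed reproductive condition in the warmth. Plotting each fish's CTmax change against its mass change is a quick check on growth.

Keep both groups at 12°C and retest at about eight and twelve weeks after the return, using the same ramp and observer, and separate subsets if numbers allow. A narrowing gap means slow reversal. A steady one suggests a longer-lasting change, which is more plausible if they were warmed as juveniles. To isolate hardening next time, give some fish the 26°C period without a test.

For now, don't treat them as back at baseline. If the next experiment can't wait, use the fish that stayed cold, or include thermal history as a factor.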